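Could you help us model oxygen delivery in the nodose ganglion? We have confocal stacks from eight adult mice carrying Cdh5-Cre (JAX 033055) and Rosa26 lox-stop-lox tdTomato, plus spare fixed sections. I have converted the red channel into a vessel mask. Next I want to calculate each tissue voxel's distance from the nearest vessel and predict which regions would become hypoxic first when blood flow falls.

Rebuild the mask first. This driver also recombines in almost all nodose and dorsal root ganglion neurons, probably during embryonic development, although it spares stellate sympathetic neurons. Your model could therefore treat oxygen consumers as sources, shortening distances and hiding hypoxia.

1. Stain spare sections for NeuN and CD31.
2. Count red neurons, since evidence across reporter alleles is thin.
3. Reimage, segment CD31-positive tubes and calculate distances from those.
4. For future cohorts, consider Tie2-Cre. It leaves dorsal root ganglion neurons unlabeled, but verify the nodose yourself.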